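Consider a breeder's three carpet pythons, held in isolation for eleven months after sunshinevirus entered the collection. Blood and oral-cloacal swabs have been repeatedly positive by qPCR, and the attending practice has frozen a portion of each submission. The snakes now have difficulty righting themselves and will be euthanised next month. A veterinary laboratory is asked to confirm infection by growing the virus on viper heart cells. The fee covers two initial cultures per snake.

Most people would culture brain, because the signs are neurological, and reject swabs as too dirty. Both decisions reduce the chance of success. In long-standing infection, brain is the most consistently damaged organ but a poor source of culturable virus. Lung also disappoints, even when it contains inclusions. The reason is unknown, though the brain injury may be partly immune-mediated. Shedding continues for months, so repeated swabbing lets you select an unusually good specimen.

1. Take a combined oral-cloacal swab into buffered saline every week during life, and freeze a portion. When time is short, swab several times. Retrieve all archived swabs.
2. Compare each snake's swabs by qPCR and assign the highest load to the first culture. This choice matters most. Include early dates, since loads vary and tend to be lower beyond roughly seven months. No minimum load has been defined.
3. Vortex the fluid, clarify it and pass it through a 0.45 µm filter. Inoculate the cells using medium with antibacterial and antifungal agents.
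4. At necropsy, pool liver and kidney, homogenise and clarify them, and inoculate the second culture.
5. Fix brain and lung for histology. Freeze spare swab fluid and unfixed tissue.
6. Passage about once a week, inspect for syncytia, and confirm by qPCR of the supernatant. Process samples from uninfected animals as controls.
7. If both cultures fail, return to another high-load swab. Negative organ cultures do not rule out infection.

An isolate from a swab proves that the snake shed infectious virus, but does not show that virus was present in its lesions. This order of preference rests on few animals, and some of the swab's advantage comes from choosing among dates, so a lone terminal swab may perform less well. Keep records by specimen type to check it locally. It may not apply to acute infection or to other hosts, cell lines or viruses, and it does not rank tissues for diagnostic PCR.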